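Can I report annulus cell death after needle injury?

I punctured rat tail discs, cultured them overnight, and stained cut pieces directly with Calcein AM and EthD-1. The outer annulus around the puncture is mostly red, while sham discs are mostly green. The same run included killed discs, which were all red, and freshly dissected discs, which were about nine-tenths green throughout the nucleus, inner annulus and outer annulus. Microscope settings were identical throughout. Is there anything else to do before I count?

Best answer: Go ahead and count. Red outer annulus is misleading when Calcein AM fails to label living cells in dense matrix while EthD-1 continues to label dead ones. When that happens, even healthy annulus looks dead, and a collagenase pretreatment is called for.

Your freshly dissected outer annulus came out green with the same direct staining. Calcein is therefore reaching live cells in the region you care about, and all your fresh regions clear the usual benchmark of roughly 85%. Digestion is unnecessary and could disturb the architecture around the needle track.

Keep the settings that show both controls clearly. Score three or more fields per piece, staying away from edges damaged during dissection, and calculate viability as 100 × green/(green + red). Choose fields at consistent distances from the puncture and at matching positions in the shams. Average within each region of each disc, then compare the groups, accounting for discs that came from the same rat. You can report a drop relative to sham as cell death associated with the injury.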